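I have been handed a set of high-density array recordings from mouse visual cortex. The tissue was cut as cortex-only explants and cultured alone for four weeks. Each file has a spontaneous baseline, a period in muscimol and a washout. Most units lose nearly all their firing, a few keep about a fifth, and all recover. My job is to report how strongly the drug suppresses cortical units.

Calling those few survivors thalamic would wrongly remove them and inflate my estimate. In an intact animal I would consider it, because thalamic axons can drop about 80% yet keep firing beside nearly silent cells. Reports on that are mixed, so I would check for a slow, widespread second waveform peak and silence the thalamus. But these explants grew for weeks without a thalamus, and severed afferents have long since degenerated. Every unit is cortical. I will divide drug rate by baseline rate for all stable units and report the distribution as usual.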